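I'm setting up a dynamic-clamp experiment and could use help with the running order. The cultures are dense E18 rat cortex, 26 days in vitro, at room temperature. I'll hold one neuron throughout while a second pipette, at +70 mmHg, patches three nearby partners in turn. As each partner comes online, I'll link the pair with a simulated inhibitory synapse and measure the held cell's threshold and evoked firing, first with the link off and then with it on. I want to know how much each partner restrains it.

Put a 10-minute wait between each partner's seal and your first measurement. In these cultures, the pressurized approach and indentation mechanically set off a calcium plateau in about a third of surrounding neurons. If your held cell is among them, its threshold drops by about 2 mV and any repetitive firing speeds up. Your link-off sweeps would catch that excitation, and its decay during the link-on sweeps would look like inhibition.

Here is the order I would use.

1. Approach the partner, indent it, release pressure and seal with weak suction.
2. Start a timer at the seal. Exclude cells with membrane injury or premature break-in.
3. Let 10 minutes pass, which brings the held cell's threshold and evoked firing back to about baseline. Don't start early because its input resistance is steady, as that is also true of affected cells.
4. Collect the link-off and link-on sweeps.

Every new partner means a fresh disturbance, however long you have held the first cell. Budget 30 minutes of waiting for your three partners.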